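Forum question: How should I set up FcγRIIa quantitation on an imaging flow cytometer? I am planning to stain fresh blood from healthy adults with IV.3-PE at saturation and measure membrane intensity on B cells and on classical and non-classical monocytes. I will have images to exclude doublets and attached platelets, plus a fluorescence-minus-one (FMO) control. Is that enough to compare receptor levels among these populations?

Best answer: Your B cells carry FcγRIIb, and so do non-classical monocytes, substantially in some donors. Saturating IV.3-PE binds FcγRIIb on B cells in conventional flow cytometry, and you should expect the same with a camera as the detector. A neat membrane ring will not tell you which receptor is labeled, and the FMO cannot reveal antibody bound to the wrong one. You could therefore overestimate FcγRIIa, although the size of the error outside B cells is not established.

Mask FcγRIIb before staining. The times and the no-wash step are starting points.

1. Put the cells on ice and add Fc block. Human TruStain FcX preserves specific Fcγ receptor detection.
2. Add unlabeled 2B6 N297Q, the aglycosylated anti-FcγRIIb antibody, at 10 µg/mL for about 15 minutes.
3. Without washing, add saturating IV.3-PE for about 20 minutes. Do not reduce the dose to darken the B cells, since you would undercount FcγRIIa.
4. Finish your usual preparation and acquire all tubes with the same settings.

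This efficiently blocks the B-cell staining without changing that of FcγRIIa-rich monocytes. Results are mixed across labs, though, so check your own cells and IV.3 lot. In the first experiment, prepare three Fc-blocked conditions in duplicate: IV.3 alone, 2B6 followed by IV.3, and FMO. Examine all three populations.

If blocked B cells remain above FMO, titrate 2B6 and look for other background. If classical monocytes dim markedly, check the blocker's dose and specificity. Otherwise, a fall in your target signal beyond replicate scatter means the block is helping, though it does not show how IV.3 binds. The block becomes optional for a population that is unchanged across several donors.

Resting classical monocytes alone would not need it. Your comparison includes the other two populations, so put 2B6 in every FcγRIIa measurement tube.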